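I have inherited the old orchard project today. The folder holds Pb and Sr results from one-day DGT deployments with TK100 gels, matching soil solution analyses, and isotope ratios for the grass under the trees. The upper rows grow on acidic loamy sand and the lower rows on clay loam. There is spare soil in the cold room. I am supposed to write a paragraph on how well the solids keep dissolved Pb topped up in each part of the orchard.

Every DGT value for Pb here came from TK100, a resin that trades protons for the cations it collects. Reading those values as resupply assumes that the gel only removed metal, but it may also have acidified the soil and loosened sorbed Pb. That could inflate the answer around threefold, or nearer tenfold in something as poorly buffered as the upper rows. Even the contrast between rows could be misleading, so dividing everything by one number will not help.

I will take out the spare soil and run Chelex beside fresh TK100 for 24 hours at the same moisture and temperature, measuring solution Pb again. For both, I will work out R as DGT concentration over solution concentration. My paragraph will rest on Chelex, with R near 0.2 described as limited replenishment. Until then, the inherited figures are only ceilings.

Acidification is likely but unconfirmed, so I will also check whether pH under the windows falls below bulk pH. The TK100 isotope measurements remain useful for comparison with the grass, provided the resins agree on Pb ratios if the orchard has several Pb sources.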